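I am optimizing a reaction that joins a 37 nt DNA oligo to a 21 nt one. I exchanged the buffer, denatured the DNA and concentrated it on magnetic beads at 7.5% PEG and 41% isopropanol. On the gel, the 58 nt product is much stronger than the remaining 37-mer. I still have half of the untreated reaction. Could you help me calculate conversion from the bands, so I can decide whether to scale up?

Short single strands bind SPRI beads very unequally, so your bands reflect recovery as well as conversion. At 41% isopropanol, expect to retain roughly four-fifths of the product but just a tenth of the 37-mer. A half-finished reaction could thus look nearly 90% complete.

1. Run the untreated reaction on a denaturing gel beside known amounts of both lengths. Calculate conversion in moles as product/(product + remaining 37-mer), and base your decision on that.

2. For a provisional answer from the existing gel, divide each molar amount by its recovery first, using about 0.8 and 0.1. This correction is rough, since recovery can shift in mixtures or with other beads.

3. In future, use at least 51% isopropanol, because the 37-mer only reaches half recovery near 48%. For 20 µl of sample, add 65 µl of beads (20% PEG, 2.5 M NaCl) and 89 µl of pure isopropanol.

4. Verify each strand's recovery by fluorometry at 48%, 51% and 54%. Recalibrate if your oligos are modified or ligation buffer contributes PEG.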